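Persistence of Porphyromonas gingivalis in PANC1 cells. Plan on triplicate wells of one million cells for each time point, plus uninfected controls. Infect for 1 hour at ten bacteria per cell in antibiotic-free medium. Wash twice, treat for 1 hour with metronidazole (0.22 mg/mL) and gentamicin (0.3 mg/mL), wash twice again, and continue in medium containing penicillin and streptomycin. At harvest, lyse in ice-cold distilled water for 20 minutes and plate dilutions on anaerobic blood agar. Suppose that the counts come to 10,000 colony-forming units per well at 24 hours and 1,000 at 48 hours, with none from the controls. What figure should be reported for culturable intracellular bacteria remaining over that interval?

Let's start with where this assay comes from. Antibiotic protection was developed on hardy, facultative organisms such as Salmonella and Yersinia. It assumes that the drugs kill bacteria outside the cells, that those inside are largely spared, and that survivors tolerate lysis and plating. We have an obligate anaerobe, so we should check those assumptions.

First, could our colonies be extracellular survivors? Gentamicin works poorly against anaerobes, which is why metronidazole is included, although its activation is less efficient in oxygen. To distort the result, bacteria outside the cells would have to contribute a sizeable share of the colonies after four washes and a day or two in oxygenated medium containing penicillin. P. gingivalis is generally penicillin-sensitive and does not grow under those conditions, so that is unlikely. Plating the final medium would provide a check.

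Second, could the drugs reach the bacteria inside? Metronidazole enters cells, but its one-hour pulse ends long before either harvest. Penicillin and streptomycin enter poorly, though they may contribute to the decline and will act on bacteria that exit. That limits what we can say about the cause of the loss, but the count of culturable bacteria remaining under these conditions is still valid.

Third, will the organism survive harvest? P. gingivalis tolerates brief exposure to air, and cold water lysis is a normal way to recover it. Any fixed fractional loss cancels in our ratio. Recovery would have to differ severalfold between identically handled harvests to explain this decline, and we have no reason to expect that.

So we divide 1,000 by 10,000 and report that 10% of the culturable intracellular bacteria present at 24 hours remain at 48 hours. That is a 90%, or one-log, net decline per well in antibiotic-containing medium. It describes culturability and does not establish that all the others died.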